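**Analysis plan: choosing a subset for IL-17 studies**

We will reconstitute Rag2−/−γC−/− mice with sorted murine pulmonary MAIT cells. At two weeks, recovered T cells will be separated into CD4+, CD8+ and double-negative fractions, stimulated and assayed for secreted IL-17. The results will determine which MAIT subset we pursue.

Trusting the sort is the natural choice, but conventional contaminants approach a tenth of the graft and could distort the ranking. We will therefore inject anti-CD4 and anti-CD8, 0.1 mg each intraperitoneally, on days 2 and 5. Contaminants become undetectable, while all three MAIT subsets remain and overall MAIT frequency changes little.

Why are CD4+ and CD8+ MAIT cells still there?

Nobody knows, and some may be killed. We will compare purity and absolute subset counts with untreated recipients of the same sort, report any losses, and rank all three fractions from clean, treated grafts.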